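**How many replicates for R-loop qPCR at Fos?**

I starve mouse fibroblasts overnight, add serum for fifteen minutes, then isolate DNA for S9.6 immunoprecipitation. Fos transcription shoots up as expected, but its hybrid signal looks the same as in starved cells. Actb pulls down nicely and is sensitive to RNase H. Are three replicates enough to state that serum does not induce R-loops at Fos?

**Accepted answer**

More replicates cannot settle this, because each one passes through the same unfixed extraction. S9.6 sees whatever hybrids remain afterwards, and it can miss an acute induction altogether, presumably because the new hybrids are unstable. Actb shows that your reagents work and that Actb hybrids survive. It cannot tell you what happened at Fos.

Switch to R-ChIP. Express tagged RNase H1 in the fibroblasts; a catalytically inactive version is customary in mammalian cells, as the active enzyme can remove hybrids. Stimulate, then crosslink right on the dish with 1% formaldehyde for ten minutes, before any scraping. Quench, sonicate, keep a 2% input and pull down the tag. After reversing the crosslinks, estimate percent input as 2 × 2^(Ct_input − Ct_IP).

A convincing Fos signal rises with serum and beats both an intergenic amplicon and serum-stimulated empty-vector cells. Don't skip that last sample, because strong transcription alone can produce ChIP enrichment.

The case for this switch comes from sparse yeast evidence, and Fos may truly lack hybrids. Testing matched dishes both ways will show whether the assays disagree.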